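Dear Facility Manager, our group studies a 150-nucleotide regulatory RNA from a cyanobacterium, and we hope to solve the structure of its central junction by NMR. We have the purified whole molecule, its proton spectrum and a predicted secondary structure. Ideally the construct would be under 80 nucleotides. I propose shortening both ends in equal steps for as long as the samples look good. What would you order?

Order your series, but allow for unequal cuts too. In magnesium-free mouse AS-Uchl1 SINE B2 RNA, native pairing breaks with 30 nucleotides off each end, returns with deeper 3′ trimming, and is disturbed by losing one more. Your RNA need not follow suit, but if it does, your stopping rule would hide a usable construct.

Compare each fragment's imino (base-pair) signals with the whole molecule's under identical conditions, looking for retained junction peaks and no extras. Go beyond any mismatch, shifting one end at a time. Choose a sufficiently short fragment whose NOESY cross-peaks also match.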